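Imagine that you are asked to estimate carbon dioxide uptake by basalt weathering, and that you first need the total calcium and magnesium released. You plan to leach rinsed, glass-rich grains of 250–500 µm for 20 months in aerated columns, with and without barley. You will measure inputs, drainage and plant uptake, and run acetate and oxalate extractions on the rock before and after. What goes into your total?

You might add the gain in extractable cations, but expect that "gain" to be negative, and possibly large enough to swamp your budget. This basalt yields more before leaching than after. Perhaps grinding's reactive surfaces get used up, or perhaps pre-existing glass, carbonate or alteration products dissolve, age or get covered.

Check with triplicates and blanks initially, months later and finally. Given a fall, first try barley against equally leached bare columns for relative effects. List the extracts as operational pools, and take drainage plus uptake, less inputs, forward as minimum cation release.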